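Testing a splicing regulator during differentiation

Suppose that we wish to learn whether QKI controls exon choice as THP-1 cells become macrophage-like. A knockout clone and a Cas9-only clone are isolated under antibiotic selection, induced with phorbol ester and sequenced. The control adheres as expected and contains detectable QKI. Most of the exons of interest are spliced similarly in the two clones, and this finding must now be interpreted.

A knockout comparison tests only the amount of protein that the control contains. A selected clone may keep enough to give a band and differentiate, yet too little to act on its less sensitive targets. Those exons then appear unregulated, however many replicates are sequenced. Such shortfalls are documented in just one cell line, and their cause is unknown, so the level must be measured.

Induce the parental line, several control clones and the knockout side by side. Load their lysates on one gel with 100, 50, 25 and 12.5 percent parental standards, and probe for QKI, a loading marker and a differentiation marker. Retain the controls that approach the parent.

Next, calculate the inclusion fraction of each exon in those controls, the knockout and the parent, and verify several known targets by RT-PCR. Titrate QKI back into the knockout up to its parental abundance, and use acute knockdown in parental cells to test for adaptation.

An unchanged exon is persuasive when expression matches, known targets respond and knockdown agrees. With a low or unquantified control, the report should leave a role at normal QKI levels open.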